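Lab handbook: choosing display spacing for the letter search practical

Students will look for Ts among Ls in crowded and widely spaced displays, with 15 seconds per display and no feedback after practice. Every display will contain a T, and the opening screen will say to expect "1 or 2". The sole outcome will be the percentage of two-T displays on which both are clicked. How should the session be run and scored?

1. Confirm the outcome. Instructions are a concern when second-target misses are scored against lone-target accuracy, since students told "1 or 2" find more lone Ts than those told "0, 1, or 2". They complete pairs about equally often, and this practical scores only pairs.
2. Keep "1 or 2" for everyone, because it is accurate and suits this outcome.
3. For each spacing, divide completed pairs by two-T displays shown. No baseline enters, so none needs adjusting.
4. Record the wording so others can repeat the session, and compare the percentages directly.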